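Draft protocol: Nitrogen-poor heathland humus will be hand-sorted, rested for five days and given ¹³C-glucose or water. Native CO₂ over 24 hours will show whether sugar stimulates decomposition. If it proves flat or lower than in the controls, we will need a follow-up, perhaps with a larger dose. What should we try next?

Comments: The treatment acts on the path between process and measurement, and a change along that path can magnify, cancel or reverse an apparent effect. An electric field applied to a liquid crystal does something comparable, disturbing the microscope's focus as well as the molecules being watched.

Here the path is respiration. Sugar may displace native carbon as fuel while breakdown for nitrogen continues, so more sugar could just reinforce a false negative.

Spruce soil can respire less native carbon while its gross nitrogen mineralisation multiplies. Check whether heathland does likewise before judging the direction of the response.

1. Repeat the original doses with three matched extraction jars per gas jar.
2. Mix ¹⁵NH₄Cl into those at 3 mg N per kg, since more could dampen the response.
3. Extract at 0, 4 and 24 hours, and calculate gross mineralisation by pool dilution.
4. Compare both fluxes with controls. A nitrogen rise alone indicates decoupling and suggests, without proving, faster decomposition.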